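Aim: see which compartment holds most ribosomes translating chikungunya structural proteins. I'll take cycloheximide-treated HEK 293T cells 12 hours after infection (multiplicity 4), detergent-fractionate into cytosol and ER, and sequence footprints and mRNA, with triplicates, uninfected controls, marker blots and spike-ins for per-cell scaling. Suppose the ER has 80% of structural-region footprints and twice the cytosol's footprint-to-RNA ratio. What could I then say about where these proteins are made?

Let's imagine we reached the wrong conclusion despite clean marker blots and good spike-ins. Neither control tells us whether a viral RNA was available for translation. The structural region occurs in both the subgenomic message and the full genome, and by 12 hours many genomes are in nucleocapsids or replication complexes. If these doubled the cytosolic RNA count relative to the ER's, they would explain our whole twofold ratio. That is plausible, and nonstructural-region coverage would let us estimate the genomic share. However, the 80% comes from footprints alone, so this denominator never enters it.

Could the footprints themselves mislead us, with capsid-protected RNA posing as ribosomes? To overturn the majority, about three quarters of the ER reads would have to be false. That is unlikely, especially as free nucleocapsids should mainly inflate the cytosol, and read length and triplet periodicity would expose it.

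So we can say that most ribosomes translating the structural polyprotein, about four fifths of those recovered, are ER-associated, making the ER its main site of synthesis. This fits capsid emerging first and cleaving itself off, after which the E3 signal sequence targets the ribosome to the membrane. We should report the twofold figure as footprints per total viral RNA, without claiming that each ER message is translated twice as efficiently.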